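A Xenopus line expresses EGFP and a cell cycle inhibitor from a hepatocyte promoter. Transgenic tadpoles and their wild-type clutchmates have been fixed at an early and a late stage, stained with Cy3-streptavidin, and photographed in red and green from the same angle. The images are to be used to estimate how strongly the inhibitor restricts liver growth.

A traced area equals the true projected area A times the fraction visibly labeled. Write Cy3 area = cA and EGFP area = gA.

Using Cy3 for transgenics (T) and wild types (W) gives (cT/cW)(AT/AW), which is correct only when cT = cW. But c depends on endogenous biotin, and therefore on hepatocyte state. It can approach zero in transgenics alone, as happens in older zebrafish larvae overexpressing UHRF1 in hepatocytes.

Tracing transgenics by EGFP instead gives (gT/cW)(AT/AW). To justify this, take early transgenics with intact staining and trace both channels independently. Then A cancels:

d = ln(EGFP area / Cy3 area) = ln(gT/cT).

Require that exp(mean d) has a confidence interval near one, relative to the expected effect, and that d is unrelated to size. If so, use EGFP for transgenics and Cy3 for wild types at both stages. Otherwise, measure sections.

This assumes gT stays constant, and support comes from one zebrafish model, so verify some late livers anatomically. If staining remains complete everywhere, Cy3 alone suffices.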